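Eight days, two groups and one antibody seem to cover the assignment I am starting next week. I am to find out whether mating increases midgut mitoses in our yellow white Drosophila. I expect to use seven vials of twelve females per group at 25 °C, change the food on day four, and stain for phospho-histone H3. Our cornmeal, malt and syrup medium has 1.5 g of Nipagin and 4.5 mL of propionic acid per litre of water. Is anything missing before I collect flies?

I haven't allowed for looking at the food. It is tempting to trust two preservatives, but in one facility using this recipe, vials of virgin Drosophila females develop a mucous surface film again and again. It probably increases gut cell division. If my virgins were affected, I could miss a real effect of mating and never learn why from the slides.

First, I'll keep several vials of each group for the full eight days, with twelve females, the same incubator and the day-four change. I'll examine each surface daily and write down which group any film belongs to. If there is none, the recipe stays.

Second, if film turns up, I'll run virgins and mated females on each of two foods at once. One will be our medium, and the other will contain 3 g of Nipagin per litre of water. Both will get the same amount of solvent. I'll score film and mitoses, taking one mean per vial because its twelve flies share a surface.

Third, I'll check whether the preservative itself affects the flies. That means recording deaths and eggs, and comparing mitoses between the foods in mated vials without film.

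Fourth, I'll choose. Less film and fewer virgin mitoses, without side effects, will mean moving both groups to the new food. If film goes and both groups' counts stay put, it is unlikely to have been skewing my baseline. If it stays or the flies are affected, I'll try fresh standard medium every one or two days for everyone and inspect again.

My bench neighbour, reading this, asks, "Can you count on the extra Nipagin doing the job?"

No. It is a usable recipe, but its superiority to ours is unproven, which is why I would run them together. I'll set up the observation vials on Monday and order the second food if I see film.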